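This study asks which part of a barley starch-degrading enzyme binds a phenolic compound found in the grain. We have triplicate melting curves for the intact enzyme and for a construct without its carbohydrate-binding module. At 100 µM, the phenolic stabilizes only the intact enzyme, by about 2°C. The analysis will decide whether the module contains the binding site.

Because detergent can also produce a small, module-dependent shift, truncation alone will not determine the assignment. Both constructs will be melted with 100 µM CHAPS in matched buffer and solvent, and shifts from vehicle will be compared with the phenolic's. Matching patterns will count as inconclusive. Reported detergent effects are inconsistent and run in both directions, so we will establish their sign and magnitude for this enzyme. We will assign the site only if surface plasmon resonance or calorimetry shows saturation with plausible stoichiometry and the construct comparison agrees.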